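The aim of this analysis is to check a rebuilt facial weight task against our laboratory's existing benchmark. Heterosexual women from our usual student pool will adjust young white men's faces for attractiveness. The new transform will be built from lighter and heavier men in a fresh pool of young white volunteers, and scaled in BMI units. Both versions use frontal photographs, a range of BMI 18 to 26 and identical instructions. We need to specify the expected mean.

A benchmark needs an offset check when the presentation changes, as in going from frontal photographs to two-view 3D, where women's settings rise by around 1.4 BMI units. Both of our versions use frontal photographs, with the same range and question. Replacing the men behind a photographic transform moves the average by only about a tenth of that amount.

We will calculate one mean per rater and report the group's difference from the benchmark with a confidence interval. The existing benchmark, unadjusted, will be our registered prediction.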